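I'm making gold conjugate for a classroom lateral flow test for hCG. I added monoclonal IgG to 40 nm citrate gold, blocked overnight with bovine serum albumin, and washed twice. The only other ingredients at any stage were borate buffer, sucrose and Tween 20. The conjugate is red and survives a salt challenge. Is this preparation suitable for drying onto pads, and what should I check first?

Passive adsorption is the standard way to make these conjugates, and its weakness appears when the gold is then left overnight in excess PEG-thiol. After washing, the antibody can be undetectable, probably because the thiol has taken its place. In that setting, a sulfur-terminated PEG linker keeps about half the input attached.

Your blocker is albumin, and you add no thiol reagent at any point. That concern therefore does not apply, and you can continue with adsorbed antibody.

1. Run the liquid conjugate on strips with an hCG standard and with buffer alone. Look for a control line on both and a test line only with hCG.
2. Use an hCG dilution series to choose a conjugate amount that gives clear lines with little background.
3. Dry a few pads, and confirm that they release the gold and still give the expected lines before preparing the rest.

If you ever switch to PEG-thiol blocking, compare linked and adsorbed antibody yourself, because experience with that treatment is mixed. Your present recipe needs no linker.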